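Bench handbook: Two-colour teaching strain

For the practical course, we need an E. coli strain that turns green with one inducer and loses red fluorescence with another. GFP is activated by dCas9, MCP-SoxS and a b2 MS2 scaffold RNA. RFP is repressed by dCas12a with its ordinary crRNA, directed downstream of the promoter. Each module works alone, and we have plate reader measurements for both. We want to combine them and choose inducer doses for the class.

Combine the modules with their existing guides. Activation can collapse when a plain sgRNA and an MS2 scaffold RNA share dCas9, apparently because the sgRNA captures the protein more effectively. That situation calls for the same MS2 scaffold on both guides. Here the repressing crRNA loads into dCas12a, so the guides draw on separate proteins and need no redesign.

1. Transform both modules on compatible plasmids, so that each is stably maintained.
2. Start from the doses that worked separately, since these already give useful responses.
3. Grow cultures with no inducer, each inducer alone and both, to cover every state the class will see.
4. Subtract blanks and divide fluorescence by optical density, because induction may alter growth.
5. Choose the lowest doses that give clear colour changes, which limits the burden on the cells.

Reports on guide interference vary between labs, so check the expected independence once with a targetless crRNA. Inducing it should leave GFP activation unchanged. If it does, use the strain as designed.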